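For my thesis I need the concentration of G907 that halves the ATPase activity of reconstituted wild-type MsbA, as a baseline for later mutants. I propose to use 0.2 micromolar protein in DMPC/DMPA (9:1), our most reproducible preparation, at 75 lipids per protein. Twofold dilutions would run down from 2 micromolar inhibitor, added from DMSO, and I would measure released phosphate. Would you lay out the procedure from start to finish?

Your series stops at a tenfold excess, which is too low for those lipids. That excess inhibits MsbA in native-like POPE/POPG, but expect to need about 300-fold for substantial inhibition in DMPC/DMPA. G907 penetrates protein-free DMPC/DMPA bilayers less well, which might account for this, although a less accessible pocket or weaker binding could too. Choose the membrane first and refine the curve afterwards.

1. Reconstitute one batch of MsbA in both DMPC/DMPA (9:1) and POPE/POPG (4:1), each at a 75:1 molar lipid-to-protein ratio. Measure the recovered protein and confirm that both preparations are active.
2. At 0.2 micromolar MsbA, set up replicates with DMSO alone and with 2, 20 and 60 micromolar G907. These are 10-, 100- and 300-fold excesses. Keep DMSO equal throughout.
3. Preincubate all tubes for one hour at room temperature.
4. Add Mg-ATP and measure phosphate release in the linear range, at a single temperature. Subtract protein-free blanks.
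5. Calculate percent activity as 100 times the treated rate divided by the DMSO rate in the same lipids.
6. Compare the mixtures. If neither is inhibited, check the G907 stock and the assay. If both respond at a low dose, you can keep your usual preparation. If POPE/POPG responds at a much lower dose, adopt it.
7. Should you have to retain DMPC/DMPA at high doses, check for aggregation and bilayer disruption, for instance by light scattering and dye leakage. It isn't yet clear whether so much G907 causes either.
8. Run a finer series spanning the decline and fit the half-inhibitory concentration. Report it with the lipid composition and protein concentration. Don't convert between mixtures by dividing by thirty, because the 10- and 300-fold doses need not inhibit equally.

Unless step 6 surprises you, measure the baseline and all the mutants in POPE/POPG.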